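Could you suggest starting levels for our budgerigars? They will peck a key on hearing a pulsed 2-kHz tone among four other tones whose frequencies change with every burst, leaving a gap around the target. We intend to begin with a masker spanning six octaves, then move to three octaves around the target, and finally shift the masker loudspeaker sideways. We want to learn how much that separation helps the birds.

The usual approach adjusts the broadband threshold for tone density, adding about 4 dB, but that could start your birds below threshold. In young, normal-hearing humans, such narrowing raises thresholds by about 20 dB on average. The cause is unknown, and listeners, practice and density could contribute. For budgerigars, that is a reason to check, so interleave quiet, broadband, narrow and density-matched broadband conditions in a few birds with co-located speakers, allowing for matching's higher total level. Meanwhile, leave 20 dB of room, keep both ranges interleaved, and subtract each separated threshold from its own range's co-located baseline.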